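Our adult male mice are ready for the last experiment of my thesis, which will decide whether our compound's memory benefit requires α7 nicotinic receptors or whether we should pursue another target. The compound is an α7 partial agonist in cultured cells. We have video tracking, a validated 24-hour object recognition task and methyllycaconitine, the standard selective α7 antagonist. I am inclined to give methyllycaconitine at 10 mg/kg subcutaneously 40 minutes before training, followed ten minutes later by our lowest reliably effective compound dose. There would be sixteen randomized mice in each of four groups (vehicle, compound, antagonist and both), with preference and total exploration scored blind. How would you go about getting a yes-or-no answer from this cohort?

Your answer rests on comparing compound alone with compound plus antagonist, so that difference has to mean α7 blockade in the brain. Methyllycaconitine could also make mice sluggish, leaving them with less experience of the objects, but your exploration scores would reveal that. It could impair memory independently, which the antagonist group addresses, though only partly if vehicle mice are already at chance after 24 hours.

Numbers are a modest concern. Sixteen per group gives about 80% power for a difference of one standard deviation, which is reasonable for complete reversal of a strong benefit, though not for partial reversal.

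The harder question is where the antagonist acts. Methyllycaconitine is a bulky alkaloid that enters the brain poorly, and its selectivity depends on concentration. It is also competitive, while a partial agonist may improve memory by occupying only a small fraction of receptors. Incomplete blockade could therefore leave the benefit intact and send you after another target wrongly. Your low compound dose helps, and 10 mg/kg is generous, but neither establishes blockade during training and consolidation. Results with systemic methyllycaconitine are mixed, with some laboratories seeing blockade and others not. If free brain levels do reach tens of nanomolar, it also begins blocking α6-containing receptors on dopamine terminals, so a lost benefit would be ambiguous too. I cannot tell where your dose falls, but I am fairly sure the risk is too large for a deciding experiment.

I would keep your four groups and substitute NS6740, a brain-penetrant α7 silent agonist that holds the channel in a nonconducting state. Before committing the cohort, use ex vivo binding in a few spare mice to choose a dose that occupies most brain α7 sites at training time. Then compare compound with the combination directly. If the benefit disappears while exploration and baseline performance hold, answer yes with reasonable confidence. If it persists at nearly full size despite high occupancy, with a confidence interval excluding substantial reversal, pursue another target.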